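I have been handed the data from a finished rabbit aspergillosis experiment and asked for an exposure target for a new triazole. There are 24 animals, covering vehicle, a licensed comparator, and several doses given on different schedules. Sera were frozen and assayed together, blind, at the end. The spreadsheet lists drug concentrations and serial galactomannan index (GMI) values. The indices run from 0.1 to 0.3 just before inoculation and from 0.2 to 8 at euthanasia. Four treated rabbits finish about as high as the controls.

The usual approach is to model every animal and read a persistently high index as a poor response. Its flaw is that some rabbits are strongly positive before they are infected and stay that way, so they imitate failures and tend to inflate the target. That is why baselines should be read before allocation, while animals can still be replaced.

These sera were read late, so could that have happened here? No. The highest value just before inoculation was 0.3, below the customary threshold of 0.5. My four high finishers became positive afterward, which is no reason to exclude them. I will analyze all 24 in the ordinary way.

First, I will plot the profiles and confirm that the vehicle animals rise from their low starting values.

Second, I will fit a linked pharmacokinetic-pharmacodynamic model to the concentrations and indices. From it I need each rabbit's exposure, final GMI, and area under the GMI curve.

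Third, I will fit both responses to E = E0 − Emax × X^H/(X50^H + X^H). E0 is the untreated response, Emax is the maximal reduction, X is exposure, X50 is the exposure giving half that reduction, and H is the slope.

Fourth, I will use the different schedules to see which measure of exposure best explains the response: area under the concentration curve, peak, or time above a threshold.

Finally, I will find the effect that the licensed comparator produces at human exposures and solve for the exposure of the new triazole that matches it. That is the target I will report, with its uncertainty.

I will also look at the lung findings and drug levels of the four poor responders, since these may explain their course. Their data belong in the curve, and dropping them would flatter the drug.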